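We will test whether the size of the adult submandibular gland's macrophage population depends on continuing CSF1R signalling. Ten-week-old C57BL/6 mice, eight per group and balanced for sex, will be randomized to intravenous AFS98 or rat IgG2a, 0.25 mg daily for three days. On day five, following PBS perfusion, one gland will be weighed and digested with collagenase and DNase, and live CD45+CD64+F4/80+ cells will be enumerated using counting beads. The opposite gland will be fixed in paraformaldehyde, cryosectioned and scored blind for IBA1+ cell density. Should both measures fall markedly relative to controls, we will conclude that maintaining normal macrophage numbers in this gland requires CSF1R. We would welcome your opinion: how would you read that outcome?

A fall in macrophage counts could mean that the cells have gone or that we have stopped detecting them, so let's separate those first. AFS98 occupies CSF1R and could interfere with CD115 staining, but our gate uses CD45, CD64 and F4/80. Blockade might dim a surface marker, yet a marked loss of IBA1-positive cells as well would be hard to explain that way.

Next we can ask whether tissue handling could create the difference. Collagenase releases macrophages incompletely, and treatment might alter recovery, but the opposite gland is scored without digestion. Beads give us absolute numbers, gland weight helps reveal changes in tissue size, and perfusion limits blood contamination. The mouse submandibular gland differs considerably between the sexes, but our groups are balanced for that.

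Could the antibody kill coated cells instead of depriving them of a signal? An isotype control cannot fully exclude this, because it does not coat macrophages. However, AFS98 blocks ligand binding, macrophage survival is a central function of that receptor, and rat IgG2a is a comparatively weak recruiter of mouse killing mechanisms. Loss of signalling is much the more natural explanation.

We might also wonder whether blockade acts on resident cell survival, local proliferation or replacement from monocytes. Our conclusion concerns only the maintenance of normal numbers, so it holds under any of these. The short course would make a negative result hard to interpret, but it does not weaken a clear fall.

None of these risks is strong enough to change the design, so we should go ahead as planned. If both measures drop markedly against the isotype group, we can be fairly confident that maintaining normal macrophage numbers in the adult gland requires continuing CSF1R signalling.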